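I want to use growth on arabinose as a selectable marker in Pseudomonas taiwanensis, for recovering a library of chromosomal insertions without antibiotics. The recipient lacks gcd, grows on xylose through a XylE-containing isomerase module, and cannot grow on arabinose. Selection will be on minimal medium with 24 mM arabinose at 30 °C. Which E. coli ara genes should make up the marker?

Most people would worry about background growth, but your recipient can't live on this sugar.

The subtler issue is how much machinery to add when some is already there. Supplying more of an apparently helpful ingredient can delay the very outcome you want. Motor-driven actin filaments, for instance, close into rings best at moderate density, probably because crowds get locked into straight lanes.

For you, the tempting extra is the transporter AraE. If it holds correct integrants back, selection will favour damaged markers, and you will lose library diversity while blaming poor integration.

In your background, araE can impair arabinose growth even in single copy under its own promoter, probably because too much is made. Existing uptake can suffice, although the route is unidentified. Use just araC and araBAD with their native divergent promoter region.

Experience differs among labs, so pilot that marker beside an araE version on your actual selection medium. Watch independent clones for up to a week, and sequence the cassette in any late growers. Commit the library to the version that comes up promptly and evenly.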